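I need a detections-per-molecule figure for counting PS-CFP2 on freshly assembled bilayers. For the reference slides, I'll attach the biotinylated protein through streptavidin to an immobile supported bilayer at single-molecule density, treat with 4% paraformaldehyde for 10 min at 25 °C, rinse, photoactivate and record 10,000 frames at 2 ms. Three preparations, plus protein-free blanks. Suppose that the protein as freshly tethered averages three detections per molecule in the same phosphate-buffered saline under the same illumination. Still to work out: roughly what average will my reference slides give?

The reference and the fresh sample share the protein, buffer and illumination, so the main question is what formaldehyde changes along the way. It reacts chiefly with accessible groups such as surface lysines, whereas the PS-CFP2 chromophore lies inside a rigid barrel. Formaldehyde is small, and fixation can alter fluorescent protein behaviour, so protection is not guaranteed. However, moving the mean from three to two or four would require a substantial change in bleaching or dark-state kinetics among the surviving molecules. Ten minutes of treatment, followed by rinsing back into the same buffer, is more likely to produce a small shift.

Some molecules may be inactivated or washed away. These produce no detections and leave both the numerator and denominator, provided that the average is taken per detected molecule. They reduce the yield without lowering that average. Crosslinking is also unlikely to merge separate spots, because the anchors are sparse and immobile.

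During imaging, each survivor emits, blinks and eventually bleaches. The 10,000 frames provide 20 seconds of exposure, which could miss very late returns, but the fresh sample loses the same tail if frame timing and analysis are matched.

The reference slides should therefore give roughly three detections per detected molecule, and that is a reasonable working figure for the fresh bilayers. Exact equality is not assured, so imaging one preparation before and after fixation, in separate fields, would measure any small offset. Absolute counting also requires the fraction of molecules that are never detected.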